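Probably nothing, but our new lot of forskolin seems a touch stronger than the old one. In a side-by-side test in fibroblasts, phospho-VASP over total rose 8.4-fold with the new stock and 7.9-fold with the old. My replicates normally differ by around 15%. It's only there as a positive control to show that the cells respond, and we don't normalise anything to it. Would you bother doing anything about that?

No, I wouldn't. The difference between 8.4-fold and 7.9-fold is about 6%, well within your usual 15% variation, so there's no evidence that the new lot is stronger. Even a real difference of that size wouldn't matter, because you only need it to show that the cells respond, and both lots clearly do.

Use the new stock at the same concentration, and note the lot number and changeover date in your notebook. Your side-by-side test was all the checking it needed.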